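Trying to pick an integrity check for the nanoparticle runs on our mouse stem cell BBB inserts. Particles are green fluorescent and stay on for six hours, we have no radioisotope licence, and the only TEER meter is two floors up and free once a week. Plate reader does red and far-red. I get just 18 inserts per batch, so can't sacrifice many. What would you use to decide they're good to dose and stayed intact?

I would use a small far-red tracer, such as Alexa Fluor 647 hydrazide or sulfo-Cy5 free acid, on every insert before and after exposure. Both are hydrophilic and well separated from green, and each insert serves as its own control without being sacrificed. Avoid NHS esters, which label proteins, and plain Cy5, which enters cells.

1. Allocate one coated cell-free insert, three vehicle controls and one disruption control, leaving 13 for particles. A spare blank insert saves you another.

2. The day before dosing, add about 2 µM tracer apically in warm, phenol red-free medium. Use the maker's volumes, typically 0.5 mL above and 1.5 mL below for 12-well inserts. Sample below at 30 and 60 minutes, replacing the volume, and read at about 640/680 nm against standards. Wash gently and recover overnight.

3. Calculate Papp as the amount crossing per second divided by area and starting concentration. As a provisional rule, dose inserts that are at least tenfold tighter than the blank and within twice the batch median. Refine this by pairing tracer results with your weekly TEER slot for the first few batches. Mouse ES-derived monolayers can take about a week of daily feeding to tighten, so seed for that slot to fall around day 7 and dose the next day. Lines may differ, so retest leaky inserts a day or two later before rejecting them.

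4. After six hours, collect your particle samples, rinse, move the inserts to fresh wells and repeat the assay, taking a time-zero sample for carryover. Flag any whose Papp has risen more than about twofold relative to the change in vehicle controls.

5. Treat the disruption control with 5 mM EDTA for 30 minutes beforehand to confirm that you can detect opening.

First mix particles and tracer without cells to check for quenching or bleed-through. Spin the particles out and read the supernatant to check for binding, which can make a leaky barrier look tight.

If transient opening matters, include 3 kDa Texas Red dextran throughout the exposure, after the same interference check, although it is less sensitive to subtle leaks. Afterwards, staining a few used inserts for claudin-5 or ZO-1 reveals local holes at no extra cost in inserts.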